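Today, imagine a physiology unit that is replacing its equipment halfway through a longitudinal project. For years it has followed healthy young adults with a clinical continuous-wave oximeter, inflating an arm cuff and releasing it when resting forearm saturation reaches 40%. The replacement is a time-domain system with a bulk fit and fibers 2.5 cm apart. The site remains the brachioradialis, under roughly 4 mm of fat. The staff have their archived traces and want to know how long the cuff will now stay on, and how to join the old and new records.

You might answer that the new machine sees deeper, so it will reach 40% sooner. You might even support that with a calculation from muscle oxygen consumption. But an oximeter reports what its algorithm makes of the volume it samples, and changing the instrument can change the slope enormously. A clinical continuous-wave monitor may lose ten or so points a minute where this kind of time-domain setup loses about four.

Why? Continuous-wave devices make assumptions about scattering, while a bulk time-domain fit blends muscle with less active skin and fat. Either could contribute, but the cause is unproven, and we cannot say which reading is truer.

So begin with values that match the new instrument, spacing and muscle: about 70% at rest, falling by 3 to 5 points in the first minute.

Next, subtract rate times duration from baseline. At a steady four points a minute, three minutes leaves you at 58%. After release, look for a climb of about a point per second and an overshoot.

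Now try the old release rule. Thirty points divided by four is seven and a half minutes! A fixed duration is more practical.

Then run a pilot, because these expectations rest on limited evidence and other models may behave differently. Keep the muscle constant and measure the fat. Fit the downslope over the first minute and the upslope from release to the baseline crossing. Verify that the finger pulse disappears, since a gentle decline cannot tell you that the cuff leaked.

Finally, before joining the records, measure volunteers with both devices and plot difference against mean across the whole test. Baselines can agree while the troughs diverge, and no constant offset repairs that. Look also for flattening at either monitor's display limits, which corrupts minima and overshoot areas. If the disagreement varies with saturation, analyze the records separately.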